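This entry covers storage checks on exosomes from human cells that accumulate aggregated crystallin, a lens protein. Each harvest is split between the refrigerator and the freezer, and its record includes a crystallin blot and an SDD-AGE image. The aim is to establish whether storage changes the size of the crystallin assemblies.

1. Equalize crystallin across intact samples in PBS, because amine buffers consume cross-linker.
2. Include exosomes and lysate containing only soluble crystallin. The vesicles can smear without aggregation, which lysate alone would not reveal.
3. Before any detergent, incubate with 0.005% glutaraldehyde (37°C, 15 minutes). This captures small oligomers that can differ despite matching SDD-AGE images.
4. Add Tris to end the reaction, then resolve by SDS-PAGE and immunoblot.
5. Read band patterns against the controls, because crystallins can associate normally and incomplete linking understates size.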